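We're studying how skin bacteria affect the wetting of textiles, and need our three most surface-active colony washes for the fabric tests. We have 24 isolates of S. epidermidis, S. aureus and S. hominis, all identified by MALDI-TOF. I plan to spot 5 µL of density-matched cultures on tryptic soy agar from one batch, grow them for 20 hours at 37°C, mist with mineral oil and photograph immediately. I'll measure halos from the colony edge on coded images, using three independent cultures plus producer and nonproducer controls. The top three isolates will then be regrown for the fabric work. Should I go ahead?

Oil misting should identify producers, but the widest halos may not give the most active washes. The likely surfactants in these staphylococci are phenol-soluble modulins, peptides of roughly 2 to 5 kDa. Free diffusion over twenty hours would carry them around five millimetres, which is also a plausible halo width, so transport is likely to shape your ranking. A diffusion front advances only weakly with the amount produced. Doubling production might add a millimetre, while differences in aggregation or sticking to agar could shift it by as much or more.

That matters because the halo reports material that has left the colony, whereas a wash mostly collects what remains on or near it. Across three species with different peptide mixtures, an isolate that retains its surfactant could give a modest halo and an excellent wash. I can't say how often the order will reverse, but choosing three from 24 may well turn on small differences.

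Your other sources of error look well handled. One agar batch and immediate photography limit variation in droplet appearance, coding removes reader bias, and matched inocula with measurement from the edge reduce colony size effects. Independent cultures and controls will show that the halos are reproducible, though they cannot show that halos predict wash activity.

Go ahead, but let the washes decide the final three. Spot an unmisted duplicate plate from each culture, and for every halo-positive isolate prepare a wash exactly as you will for the fabric, using the same volume per colony. Place 10 µL drops on Parafilm beside a wash of uninoculated agar, photograph them from the side after a fixed two minutes, and regrow the three isolates with the lowest mean contact angles. This should add about an afternoon.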